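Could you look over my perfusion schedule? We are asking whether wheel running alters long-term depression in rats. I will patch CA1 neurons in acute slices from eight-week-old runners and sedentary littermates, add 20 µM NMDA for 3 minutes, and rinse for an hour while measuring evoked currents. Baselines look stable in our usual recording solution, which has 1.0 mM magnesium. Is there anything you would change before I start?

Your rinse leaves NMDA lingering in mature tissue while depolarization has relieved magnesium block. That is probably why some neurons never recover from even this dose, and losing them could distort your exercise comparison.

Prime another line with the antagonist APV at 100 µM. Have it reach the chamber just as NMDA delivery finishes, run it for 5 minutes, and then rinse. Raise magnesium to 1.3 mM and include 1 mM ascorbate throughout. Depression survives this treatment in mice, but the protection rests on qualitative observations, so first confirm repolarization and depression in both rat groups.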